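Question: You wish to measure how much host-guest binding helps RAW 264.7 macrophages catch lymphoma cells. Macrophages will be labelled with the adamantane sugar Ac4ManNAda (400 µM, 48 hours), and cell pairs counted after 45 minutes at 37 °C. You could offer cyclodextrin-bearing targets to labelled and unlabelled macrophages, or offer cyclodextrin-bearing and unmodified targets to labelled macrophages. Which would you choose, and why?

Model answer: The first design assumes that a living cell can be given a tag and remain otherwise the same. Yet whatever is introduced to study a process may also drive or hinder it. Probes that light up a transcript in living cells can raise its abundance, so even an accurate count describes an altered cell.

Here the introduced substance is the sugar and the process is capture. Labelled macrophages differ in both binding sites and cell state, so the first design could assign a general gain in adhesiveness to host-guest binding.

Specifically, this treatment activates RAW 264.7 cells with no cyclodextrin present. CD11b increases, and CD86 and F-actin rise about as much as with lipopolysaccharide, although nitric oxide is not induced. The adamantane cage is probably the cause.

I would choose the second design, using a single labelled batch and subtracting capture of unmodified targets. Preblocking cyclodextrin with amantadine should remove much of the difference. To trace the activation, I would stain macrophages given vehicle, full reagent, free amantadine (up to 800 µM) or the parent sugar ManNAc (fivefold higher, because uptake is poor).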